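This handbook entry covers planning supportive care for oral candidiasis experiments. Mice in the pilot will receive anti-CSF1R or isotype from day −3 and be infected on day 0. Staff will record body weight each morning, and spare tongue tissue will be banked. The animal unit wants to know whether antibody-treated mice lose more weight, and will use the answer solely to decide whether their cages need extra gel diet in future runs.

1. Match the design to the decision. Subset counts become necessary when someone wants to say which cell causes an effect, because CSF1R blockade in acutely infected tongues depletes Langerin⁺ dendritic cells without clearly lowering total Langerin⁻ macrophage-like cells. This pilot only sets a feeding policy. A mouse needs the same care whichever cell explains its weight loss, so the ordinary antibody-versus-isotype comparison is sufficient.
2. Assign treatments at random and balance them across cages, so that housing differences do not pass for antibody effects.
3. Infect both groups in the same session and weigh them at the same hour daily, with treatment concealed from staff. This keeps handling and timing comparable. Apply the approved welfare limits throughout.
4. Calculate percentage loss as 100 × (day 0 weight − current weight) ÷ day 0 weight, which allows for differences in starting size.
5. Compare the groups' greatest losses against a margin agreed beforehand with the veterinarian. Schedule extra gel diet if the excess loss with antibody exceeds that margin, and otherwise keep standard care.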